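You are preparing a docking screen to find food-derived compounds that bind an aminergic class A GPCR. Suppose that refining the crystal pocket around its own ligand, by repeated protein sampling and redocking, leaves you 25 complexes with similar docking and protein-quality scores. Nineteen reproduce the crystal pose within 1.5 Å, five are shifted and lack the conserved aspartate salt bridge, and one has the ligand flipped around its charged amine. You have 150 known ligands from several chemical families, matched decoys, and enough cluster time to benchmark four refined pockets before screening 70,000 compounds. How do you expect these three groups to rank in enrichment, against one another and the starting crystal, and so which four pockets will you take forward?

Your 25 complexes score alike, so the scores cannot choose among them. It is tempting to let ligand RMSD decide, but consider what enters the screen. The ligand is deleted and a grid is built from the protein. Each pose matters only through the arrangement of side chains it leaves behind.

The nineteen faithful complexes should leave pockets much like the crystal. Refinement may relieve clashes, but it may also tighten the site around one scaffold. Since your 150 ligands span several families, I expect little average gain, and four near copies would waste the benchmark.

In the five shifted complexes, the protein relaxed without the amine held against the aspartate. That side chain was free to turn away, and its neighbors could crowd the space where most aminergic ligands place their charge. Yet being free to move does not mean that it moved. Does the lost contact describe the receptor, or only where this ligand settled? If the aspartate is still reachable, newly docked amines can bind it, and the space shaped by the shifted ligand may suit families that the crystal handles poorly.

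The lone flipped complex deserves a place for a similar reason. It should retain the ionic anchor while offering a different cavity around it. Whether either change helps actives more than decoys cannot be read from the pose, but your 150 ligands and matched decoys can measure it. Because you need only the best single pocket, a first sample from a distinct group is worth more than a third from the faithful one.

I would expect the groups to overlap, with any of them able to come first and no assurance that a faithful pocket beats the crystal. Take the flipped pocket, the best-scoring shifted pocket, and the two faithful pockets whose interaction fingerprints differ most. Judge them equally on early enrichment, checking that one large family does not explain the gain, and retain the crystal if it does better. I am confident in spreading the slots this way, but cannot name the winner.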